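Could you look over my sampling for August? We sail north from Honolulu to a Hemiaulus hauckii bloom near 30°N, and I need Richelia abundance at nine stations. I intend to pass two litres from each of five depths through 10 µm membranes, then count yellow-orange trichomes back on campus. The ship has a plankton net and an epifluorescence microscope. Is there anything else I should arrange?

Arrange microscope time at sea. In these blooms Richelia may glow only red, like the host's chloroplasts, and optical interference from the membrane conceals it. You could come home with zeros from a population in which almost every cell has a symbiont, and you cannot assume preserved samples will rescue you.

1. Keep your filters for counting hosts by species, dividing each whole-filter total by two litres.
2. Tow gently at every station and mount the living catch in seawater on glass.
3. Count H. hauckii cells from many chains, then press the coverslip until their contents spread.
4. Using epifluorescence optics that pass red, call a cell positive if it has a trichome with a terminal heterocyst. Note colour and heterocyst number. Call it negative only once its contents are dispersed, and list unreadable cells separately.
5. Multiply hosts per litre by the positive fraction of scored cells and by mean heterocysts per positive cell to get heterocysts per litre.

When you report your five depths, state that you assumed the tow's ratios held at all of them.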